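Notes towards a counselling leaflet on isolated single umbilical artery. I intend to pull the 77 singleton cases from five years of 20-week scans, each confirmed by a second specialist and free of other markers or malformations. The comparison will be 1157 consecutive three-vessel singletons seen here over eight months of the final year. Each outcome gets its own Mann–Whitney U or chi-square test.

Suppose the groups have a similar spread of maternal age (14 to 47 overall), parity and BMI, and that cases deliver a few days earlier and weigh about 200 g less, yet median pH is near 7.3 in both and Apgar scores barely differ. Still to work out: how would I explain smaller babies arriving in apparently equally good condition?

Birth weight reflects the length of pregnancy and months of placental supply. Cord pH mainly reflects gas exchange in the final minutes to hours, and Apgar scores describe the first minutes of adaptation. A single artery usually widens to carry the extra flow, so a fetus can grow slightly less and still have enough reserve for labour.

Near term, a fetus gains roughly 25 to 30 g a day. Delivery three or four days earlier would therefore explain about 100 g, around half the gap. The remainder may be slightly slower growth, which birth weight centiles for gestation and sex would show.

Could maternal age or BMI be hiding a difference in condition in these unadjusted tests? The cases would need to have substantially lower-risk mothers than the controls, enough to cancel an effect of the cord. Age, BMI and parity are similarly distributed, so adjustment for them should change little.

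The findings therefore fit together. A 200 g difference is only about 6% of a typical term weight, leaving most babies well within the normal range, and would not be expected to shift median pH or Apgar scores. With 77 cases, the leaflet can describe the usual outcome, though not the frequency of rare ones.

Draft wording: "When a single umbilical artery is the only finding, babies are born a little earlier and lighter on average. In our unit, their condition at birth was typically as good as that of other babies."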